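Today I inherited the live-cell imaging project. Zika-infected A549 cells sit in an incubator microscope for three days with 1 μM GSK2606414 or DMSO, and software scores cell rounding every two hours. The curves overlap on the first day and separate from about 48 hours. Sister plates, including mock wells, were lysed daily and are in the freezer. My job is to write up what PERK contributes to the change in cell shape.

My curves diverge just when this drug becomes hard to interpret. I should expect IRE1α phosphorylation to look untouched at 24 hours, then be partly reduced at 48 and 72, so an early blot would falsely reassure me.

I'll thaw every day's lysates, probe PERK alongside phospho-IRE1α and total IRE1α, and compare phospho/total ratios with same-day DMSO. ATF4 and XBP1 splicing won't help late, as they subside while the sensors remain phosphorylated. If IRE1α drops, I'll titrate without counting on a selective dose, and request PERK knockdown before crediting PERK.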